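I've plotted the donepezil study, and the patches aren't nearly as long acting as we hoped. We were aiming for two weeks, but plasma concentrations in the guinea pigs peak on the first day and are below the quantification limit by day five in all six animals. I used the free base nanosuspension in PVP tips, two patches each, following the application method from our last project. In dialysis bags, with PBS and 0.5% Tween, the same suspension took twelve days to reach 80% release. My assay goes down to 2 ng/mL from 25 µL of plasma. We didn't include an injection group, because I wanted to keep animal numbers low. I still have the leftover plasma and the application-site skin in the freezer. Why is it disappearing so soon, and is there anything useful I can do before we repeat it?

My best bet is that the nanocrystals dissolve much faster in skin than your dialysis test suggested. PVP gives essentially no sustained release, and donepezil base is soluble enough for such small particles to disappear quickly. The twelve days may largely reflect the membrane and saturation inside the bag.

Next is incomplete delivery, which would bring concentrations below your limit early. Third, a depot may remain but release too slowly to keep plasma above 2 ng/mL, particularly if guinea pigs clear donepezil quickly.

Extract the frozen skin first, alongside spiked blank skin. Substantial drug would indicate a persisting depot, calling for a larger dose and a more sensitive assay. Little drug means it either left quickly or never went in. To help separate those, apply spare patches to excised skin and assay skin, swabs and backings. If delivery is poor, improve insertion and concentrate the drug in the tips. Drug-rich tips may detach more slowly in living skin, so also inspect patches worn by the animals, and try longer wear if tips remain.

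Also run dissolved donepezil through the dialysis bags to check membrane delay, and retest the suspension without a bag under sink conditions. Pooling and concentrating late plasma could reveal a hidden tail.

If dissolution is fast, try donepezil pamoate or larger crystals, with PLGA tips as the fallback. Include about three intravenously dosed animals in the repeat, because knowing clearance tells you whether two weeks' dose can fit in a patch.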